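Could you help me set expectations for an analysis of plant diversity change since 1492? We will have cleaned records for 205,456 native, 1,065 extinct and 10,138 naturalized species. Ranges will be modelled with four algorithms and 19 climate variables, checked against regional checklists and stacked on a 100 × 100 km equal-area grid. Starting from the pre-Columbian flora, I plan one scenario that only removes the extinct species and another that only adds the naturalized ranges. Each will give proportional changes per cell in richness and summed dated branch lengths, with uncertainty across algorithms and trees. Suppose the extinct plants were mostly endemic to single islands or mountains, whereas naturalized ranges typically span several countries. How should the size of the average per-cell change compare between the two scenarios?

Let's count occupied cells, since each species changes richness once per cell. We have about 9.5 times as many naturalized as extinct species. If, roughly, an extinct endemic occupied one to five cells and a naturalized species adds a hundred or more, gains outnumber losses by hundreds to one or more.

Do our plants suit the method? Climate range models grew up around well-recorded species near equilibrium with climate, with ranges spanning many cells. Extinct endemics have few records and tiny ranges, while naturalized plants may still be spreading. We could overpredict both, but reversing the ranking would take a roughly hundredfold relative error, which the checklists should expose.

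Could grid size create the contrast? A 100 km cell gives a tiny endemic a whole cell's weight, so finer cells would, if anything, widen the gap. Proportional change also gives species-poor islands extra weight, but those islands often gain many naturalized plants too.

We should expect the average gain from naturalization to greatly exceed the average loss from extinction, plausibly by around two orders of magnitude for richness. Summed branch lengths should follow the same ordering, generally with smaller proportional changes because relatives share branches. Extinction will leave most cells unchanged, with losses concentrated on particular islands and mountains.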